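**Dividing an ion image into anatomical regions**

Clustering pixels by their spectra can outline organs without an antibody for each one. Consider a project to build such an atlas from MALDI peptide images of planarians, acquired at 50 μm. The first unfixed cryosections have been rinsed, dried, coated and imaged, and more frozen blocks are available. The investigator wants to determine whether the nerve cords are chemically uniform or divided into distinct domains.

Build the atlas from sections dried in supercritical CO₂ directly from isopropanol. Evaporation, whether under nitrogen or in a desiccator, can fracture this tissue, probably through capillary forces. An algorithm may then read a break in a cord as a domain boundary. Supercritical drying avoids the liquid surface that generates those forces.

Dip fresh sections in ice-cold 150 mM ammonium acetate for 10 s and pure isopropanol for 30 s. Most importantly, keep them wet until they are submerged in isopropanol inside the dryer. Introduce dry liquid CO₂, purge for at least 4 min, and maintain over 1200 psi and 31 °C for 4 min. Lower the pressure slowly to 550 psi while warm, then vent. Apply sublimed α-cyano-4-hydroxycinnamic acid (0.2 mg/cm²), followed by vapor from 1 ml of 5% acetic acid for 225 s at 85 °C.

Neuropeptides remain localized, although neither their recovery nor the reduction in cracking has been quantified. Overlay the clusters on photographs taken before rinsing and after drying, and distrust boundaries that follow damage.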